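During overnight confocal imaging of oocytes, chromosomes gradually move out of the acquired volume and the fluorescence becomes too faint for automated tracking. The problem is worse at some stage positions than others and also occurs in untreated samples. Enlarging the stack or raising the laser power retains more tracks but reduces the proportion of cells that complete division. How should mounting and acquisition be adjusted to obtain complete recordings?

Your best bet is to immobilize the oocytes better and let a small stack follow the chromosomes. Movement probably causes much of the fading, and the poorer division with extra light shows that you are already at the phototoxicity limit.

To separate the causes, run a short time lapse with transmitted light and fluorescent beads stuck to the coverslip at good and bad positions.

- If oocytes move relative to the beads, they are sliding or rolling. Use microwells or small drops under oil, reduce stage speed and acceleration, and keep positions close together. Avoid compression, which can disturb division.
- If the beads move too, suspect thermal drift or a loose dish. Clamp it level, equilibrate for one to two hours, and use hardware autofocus with an offset for each position.
- If only the chromosomes move, you are probably seeing normal spindle migration to the cortex. Recenter each position on the chromosome signal after every time point.
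- If beads fade despite being in focus, check for immersion loss. Use a water dispenser or a nonevaporating substitute with a matching refractive index.

Assuming mouse oocytes, I would start with a 40x water objective, a 30 to 40 µm stack, 2 to 3 µm steps and five minute intervals. Kinetochore tracking needs roughly 1 to 1.5 µm steps every 90 seconds, so restrict that to the stage of interest. Crop tightly, open the pinhole to 1.5 to 2 Airy units, skip averaging and use a red or far-red label. Set the correction collar at 37°C, since aberration dims deep chromosomes.

If live recentering is unavailable, cover the whole oocyte with 4 to 5 µm steps every ten minutes at low power, which still gives division timing.

Check the final settings against unimaged oocytes in the same dish, comparing polar body timing and frequency. Record lost tracks too, because excluding them can select against normally migrating spindles.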